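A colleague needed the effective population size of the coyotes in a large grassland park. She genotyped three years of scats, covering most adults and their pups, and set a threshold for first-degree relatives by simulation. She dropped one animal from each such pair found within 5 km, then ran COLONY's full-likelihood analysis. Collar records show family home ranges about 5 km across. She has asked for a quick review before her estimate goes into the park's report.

The analysis can go ahead as it stands. The thing to examine in such a complete sample of territorial families is how far the removal of relatives reaches. When it extends well past one home range, a sibship estimate can fall substantially, even though removing siblings would be expected to raise it. The evidence for that is narrow and comes from wolves, and the loss of settled breeders next door is only one possible explanation.

Her cutoff is 5 km, and so is the width of a home range. The filter therefore works at the scale of pups living with their parents, as intended. There is no reason to change it or adjust the estimate upward. Her three years also fit within roughly one generation.

She should report the estimate with its confidence interval, mating system, relatedness threshold and retained sample size. The customary runs at a shorter and a longer distance can go in the appendix, with the 5 km result as the headline figure and the collar records as its justification.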